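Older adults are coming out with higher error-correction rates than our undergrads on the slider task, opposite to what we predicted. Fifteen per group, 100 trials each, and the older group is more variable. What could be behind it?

The likeliest cause is that the greater variability is inflating your measure. If you regress the next adjustment on the current error, that error appears on both sides, so independent noise gives a correction rate of 1 with no learning at all. Slow drift in aim pulls the estimate down. Older adults with more execution noise relative to drift will therefore look like stronger correctors.

The quickest check is to simulate both groups with the same learning rate and drift but different execution noise, matched to the observed variability, and run your analysis on that. If your group difference appears, the slope can't support an age effect. Also plot rate against error SD within each group, remembering that real overcorrection increases variability too. A state-space model with separate planning and execution noise is a better estimator, but 100 trials gives poor individual fits, so fit it hierarchically and confirm that it recovers simulated parameters. If people start with a run of large, same-sign errors while learning the slider, fit either model only after each person's errors level off, since that run can lower the rate unequally across groups.

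Next, look for a few large errors, such as slips or premature releases of the slider. Each is followed by a return to normal that looks like complete correction, and these points dominate a regression. Inspect individual scatterplots and refit without trial pairs involving lapses, using one rule for both groups. With fifteen per group, two or three people could carry the effect.

The difference could also be real and strategic. Older adults often trade speed for accuracy, and they miss visibly more often, while undergrads may ignore errors that are good enough. Compare response times, and compare correction over the same range of error sizes, separately after hits and misses.

To settle it, add small random shifts to the endpoint feedback, roughly the size of the natural error SD, for 200 to 300 trials with the moving cursor hidden. Regress the next adjustment on the imposed shift, which is independent of the participant's own noise. If older adults still correct more, I'd believe it.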